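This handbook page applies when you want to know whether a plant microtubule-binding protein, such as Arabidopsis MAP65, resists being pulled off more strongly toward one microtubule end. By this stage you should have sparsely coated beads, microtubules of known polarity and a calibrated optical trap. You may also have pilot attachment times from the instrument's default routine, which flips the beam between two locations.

1. Leave the beam fixed and move the stage back and forth at about 5–6 pN/s, such as 90 nm/s at 0.06 pN/nm. This choice matters most, because flipping the beam loads bonds thousands of times faster and can itself introduce a directional difference.
2. Score only attachments that form with the bead centered, so that all bonds share a loading history starting from zero.
3. Fit a line to the 200 ms preceding each rupture to obtain r(F). Flexible linkages make this loading rate lower than nominal.
4. Calculate k(F) = r(F)p(F)/S(F) per direction, where p is the rupture-force probability density and S is the unbroken fraction. This makes ruptures comparable with inverse lifetimes.
5. Bootstrap the rates and compare the two force distributions by a Kolmogorov–Smirnov test, to judge sampling noise.
6. Run nucleotide-free dynein motor domain, since a symmetric result means little unless you can detect a known asymmetry.
7. Plot any pilot rates alongside, and report mismatches as protocol dependence. The effect has been shown for just one dynein fragment and its cause is unsettled, so this is how you learn whether your protein is affected.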